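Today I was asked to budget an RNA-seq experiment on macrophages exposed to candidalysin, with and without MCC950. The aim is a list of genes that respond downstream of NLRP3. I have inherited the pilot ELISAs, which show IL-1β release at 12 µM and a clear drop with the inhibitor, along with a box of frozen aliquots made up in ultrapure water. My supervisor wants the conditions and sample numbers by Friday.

The whole design assumes that dissolved candidalysin acts through NLRP3, and these aliquots cannot establish that. In water it can be largely a microparticle suspension. That would explain the high dose, and engulfed particles could explain the inhibitor effect. I could end up paying to sequence a particle response.

I need fresh powder, because topping up the aliquots with DMSO is unlikely to rescue them. I will dissolve it in neat DMSO at 302 µL per net mg, giving 1 mM. Then I will titrate on primed cells for three hours, concentrating on 0.1–1 µM and measuring IL-1β and LDH against a matched 1% DMSO control.

Both preparations go under the microscope at 200×. Both also get tested after an hour of 2 µM MCC950, with nigericin showing that the drug works. Other groups have reached differing conclusions, so I want the answer in our cells.

If inhibition persists without microparticles, I will budget the design at the new dose. If it occurs only with particles, the inhibitor arm needs rethinking before we order libraries.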